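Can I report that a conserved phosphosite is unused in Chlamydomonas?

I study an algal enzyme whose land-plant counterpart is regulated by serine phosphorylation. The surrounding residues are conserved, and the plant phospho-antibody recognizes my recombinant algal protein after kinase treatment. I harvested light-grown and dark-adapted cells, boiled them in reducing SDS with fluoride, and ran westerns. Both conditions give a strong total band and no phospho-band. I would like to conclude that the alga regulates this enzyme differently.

That conclusion has to wait, because all your algal samples share one preparation that can produce this very pattern. Cells heated in SDS can lose the signal for a phosphosite while keeping a normal total band, and fluoride is no guarantee against it. The recombinant protein bypassed that treatment, so it cannot even set an upper limit on phosphorylation in the alga.

The deciding experiment is to extract the same culture with and without heat. For each lighting condition, do the following.

1. Harvest two matching pellets quickly at 4°C and flash-freeze them. Boil one as before.
2. Suspend its partner in about 300 µl of ice-cold lysis buffer (50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 50 mM NaF, 1% Triton X-100 and protease inhibitors).
3. Shake with 0.5 mm glass beads three times for a minute each, with cooling, and check breakage under a microscope. Try for about 5 µg of protein per µl.
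4. Add SDS loading buffer. Reserve one portion unheated, and hold another at 95°C for five minutes.
5. Blot about 50 µg of each side by side, and compare the phospho-signal relative to total enzyme.

If the bead extract reveals a band, the earlier blank cannot support your claim. Loss of that band in the heated portion tells you to omit heating, whereas survival points to some other difference between the extractions. Make sure the band is phosphatase-sensitive and that excess unphosphorylated recombinant enzyme gives nothing. A site mutant and a size shift in a tagged strain would strengthen the assignment.

If nothing appears, carry phosphorylated recombinant protein through lysis with the cells to test recovery before trying enrichment or other growth conditions. Unheated bead lysis in 8 M urea is an option if active phosphatases worry you.

Support for this effect is slim and comes from yeast. Most phosphoserines withstand a short boil, and this comparison will help you judge yours.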